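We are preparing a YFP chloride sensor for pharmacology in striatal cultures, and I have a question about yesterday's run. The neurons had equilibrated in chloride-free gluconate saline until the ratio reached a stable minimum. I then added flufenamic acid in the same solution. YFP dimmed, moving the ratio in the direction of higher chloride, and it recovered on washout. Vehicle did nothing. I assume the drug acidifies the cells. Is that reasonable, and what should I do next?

Yes, acidification is the sensible first explanation. In ordinary saline I would hesitate, because a channel blocker can depolarize neurons and pull real chloride in through other routes. That requires chloride outside the cell. Your bath and drug solution contained none, so no voltage change could have produced influx, and you do not need electrophysiology to interpret this run.

Proceed with the normal artifact checks. Load sister cultures lacking the sensor with a ratiometric pH indicator, and repeat the application with the same solution, dose and timing. Look for a fall in pH that follows the dimming and reverses on washout. Compare its size with your sensor's pH calibration at zero chloride to see whether it accounts for the ratio change.

Also image the drug solution alone and untransfected cells at your usual settings, in case the compound alters background fluorescence. If pH explains the shift, report it as acid quenching. If it does not, pursue optical interference or a direct effect on the sensor. Use the minimum recorded before the drug as your zero-chloride point.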